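A hasty reader would dismiss a viability stain on formalin-preserved coral algae, since every cell is now dead. Yet algae that were alive at fixation reportedly still exclude trypan blue, while those already dead take it up. The reason is unknown.

The same reader would expect antibodies against a sugar-bearing lipid to leave a protein blot empty. With certain leukaemia extracts they give many bands, probably recognising similar sugars that remain on proteins throughout the procedure. Each prediction overestimates what processing removes.

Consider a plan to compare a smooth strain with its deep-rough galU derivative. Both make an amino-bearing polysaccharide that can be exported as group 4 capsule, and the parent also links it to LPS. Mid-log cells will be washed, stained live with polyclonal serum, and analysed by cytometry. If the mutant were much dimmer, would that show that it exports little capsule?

The design avoids a lethal treatment, although what a probe detects frequently outlives the cell. Here that is the capsule's ability to bind antiserum after formalin. Left unfixed, capsule probably washes away, while the parent's LPS-linked polymer stays and stains well. The comparison can therefore understate the mutant's export, and dimness would prove little.

Fix both strains before washing and staining, which probably cross-links capsule through its amino groups. Pellet gently once and agitate in PBS with 0.5% formalin overnight at room temperature. Include polymer-negative cells and preimmune serum. Judge the mutant by its fixed signal above these controls, since the parent's signal combines capsule with LPS.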